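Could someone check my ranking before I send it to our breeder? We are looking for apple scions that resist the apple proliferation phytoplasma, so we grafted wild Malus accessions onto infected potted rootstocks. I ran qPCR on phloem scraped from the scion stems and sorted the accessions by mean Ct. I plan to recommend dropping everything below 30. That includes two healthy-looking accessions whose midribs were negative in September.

That ranking could throw away your two most promising accessions by attributing the rootstock's phytoplasma to the scion. Their phloem is connected, and qPCR counts imported and dead cells along with any multiplying locally. In citrus on Liberibacter-infected stocks, stems can be positive to the tip, occasionally strongly, without positive leaves or transmission. Moving your threshold would not fix that.

List the two as unresolved and confirm that their rootstocks are infected. Retest midribs over two seasons, in late summer or autumn, when this phytoplasma is readily detected in shoots. In that same season, graft two apical budwood pieces per plant onto healthy susceptible apple, assaying part of each, and test recipient leaves one and two years later. Afterwards, cut the scions back to about 5 cm above the union and test the regrowth.

Drop accessions for repeatable leaf infection or transmission matching susceptible scions. Keep those that stay negative while the controls turn positive, noting the stem DNA. The citrus evidence is limited and may not carry over to apple, so let your controls set the timing, and watch whether qPCR-positive wood actually transmits.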